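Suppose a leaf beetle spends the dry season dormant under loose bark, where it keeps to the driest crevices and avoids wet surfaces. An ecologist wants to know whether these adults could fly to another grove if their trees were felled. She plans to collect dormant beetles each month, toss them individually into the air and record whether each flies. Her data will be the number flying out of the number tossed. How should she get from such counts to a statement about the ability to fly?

Start with what produces a recorded flight. The beetle must be able to fly, and the test must get it to do so. Therefore:

Expected fraction flying = fraction capable × fraction of capable beetles that respond.

A toss measures capability only if the last term is near one. In fully dormant *Luprops tristis*, a darkling beetle, that term collapses. The adults do not fly when tossed, and they ignore light and food, yet they leave a wet tile by air en masse. A zero count thus cannot tell you which term is zero. You need a test that raises the response:

1. Put an earthen tile in a plastic tray without letting it touch the walls.
2. Pour in water until the tile is half covered, leaving an exposed island.
3. Place 20 randomly collected dormant beetles on it, free to stay or fly.
4. Time departures in a pilot, since there is no established waiting period, and set the cutoff well past the slowest.
5. Report fliers out of beetles tested, recording the remainder as "no flight observed".
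6. Repeat monthly until after arousal.

Is this certain to work for a leaf beetle? No. The effect is known from one species at one site, with a dormancy between quiescence and true diapause. Escape from wetness is the likely motive, although the tile may just allow time to rouse.

Begin, then, with three groups of about 20: tossed, wet tile and dry tile. Give both tiles the same slippery barrier against walking off, and match handling, light, temperature and waiting time. Keep the toss if it elicits flight as readily. Choose the wet tile if it alone works, and either tile if both work equally well.

If nothing flies, the equation still has two possible zeros. Check the setup with active beetles, and dissect dormant ones before attributing the result to degenerated muscles.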